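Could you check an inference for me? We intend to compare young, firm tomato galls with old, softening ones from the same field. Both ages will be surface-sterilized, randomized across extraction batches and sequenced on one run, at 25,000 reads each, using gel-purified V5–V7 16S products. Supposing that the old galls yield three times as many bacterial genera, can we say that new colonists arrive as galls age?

A batch effect is the obvious objection, but randomized extractions and a single run keep batch from tracking age. I am more interested in the fact that you are counting kinds within a minority whose share of the sample may change. If the majority also registers in the assay, the minority gets only the leftover effort, and more kinds turn up wherever more effort is left.

In your galls the majority is plant DNA, with its organelle rRNA genes. Softening tissue may hold more bacteria and less intact host DNA. Equal totals could then conceal thousands of bacterial reads from old galls and only hundreds from young ones, so that lifelong residents would be mistaken for newcomers.

Whether this happens needs checking, because reports conflict. Chloroplast-discriminating V5–V7 primers and a gel cut can remove nearly all host reads in olive and poplar, while tomato galls can remain over 90% host. Run a small sequencing pilot with 799F/1193R on both ages, and calculate the bacterial fraction of each.

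If host reads stay high, obtain your cultivar's rRNA sequences for the organelles responsible. Order oligos that match them exactly and bacteria poorly, with a 3′ C3 spacer and a melting temperature above the primers', and include these blockers in the first PCR. A gain of around twentyfold is possible with both organelles blocked, which you should verify on paired libraries. Use the same protocol for both ages, and compare genera at an equal bacterial depth, high enough for both sets of rarefaction curves to flatten.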